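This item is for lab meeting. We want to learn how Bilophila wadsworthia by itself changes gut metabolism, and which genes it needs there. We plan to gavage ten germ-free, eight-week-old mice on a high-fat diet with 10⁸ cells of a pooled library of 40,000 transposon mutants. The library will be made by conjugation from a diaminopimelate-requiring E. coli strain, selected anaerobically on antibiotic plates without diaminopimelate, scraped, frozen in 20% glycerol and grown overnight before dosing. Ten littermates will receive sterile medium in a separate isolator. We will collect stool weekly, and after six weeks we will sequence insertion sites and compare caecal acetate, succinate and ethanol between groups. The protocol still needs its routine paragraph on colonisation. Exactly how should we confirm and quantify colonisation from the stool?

The usual choice is species-specific qPCR on stool, which avoids the losses of culturing an anaerobe from air-exposed pellets. DNA from the gavage could give an early false positive, but transit would clear it, so sustained weekly counts indicate growth. An insertion could disrupt the target, but only in a tiny fraction of 40,000 mutants.

However, the aim requires Bilophila to be alone, and a specific assay cannot show that. The library begins mixed with E. coli. Withholding diaminopimelate stops the donor growing independently, but does not guarantee its removal. Some cells might persist on diaminopimelate released by neighbours on crowded plates, and the donor carries the transposon's resistance marker. Scraping would collect any survivors, glycerol would preserve them, and overnight growth involves no purification.

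They would then enter a gut with no established competitors. A strict auxotroph will probably die out, but cross-feeding or a rare escape variant could allow persistence. This risk matters because E. coli produces acetate, succinate and ethanol, exactly the readouts being compared. The sterile-medium controls never receive the inoculum, so they cannot reveal it. Transposon PCR would not distinguish the organisms, and ordinary sterility plates would miss a donor that still needs diaminopimelate.

The protocol should therefore quantify colonisation from weighed, fresh pellets collected before gavage and weekly from both groups. Use B. wadsworthia-specific qPCR for the taurine:pyruvate aminotransferase gene, tpa, with genomic standards, extraction blanks and a recovery spike. Report genome equivalents per gram and the detection limit, defining colonisation as sustained detection from week one with negative controls remaining negative.

Two precautions should accompany this. First, test the overnight inoculum and weekly stools for the donor by E. coli-specific qPCR and aerobic plating on rich agar with and without diaminopimelate, clearing a trial culture of viable donor before any mice are dosed. Second, sequence 16S amplicons from early and final stools to detect other contaminants.

Stable colonisation is reasonably likely and donor persistence is the less likely outcome, but the metabolite differences can be assigned to Bilophila alone only if these checks are clean.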